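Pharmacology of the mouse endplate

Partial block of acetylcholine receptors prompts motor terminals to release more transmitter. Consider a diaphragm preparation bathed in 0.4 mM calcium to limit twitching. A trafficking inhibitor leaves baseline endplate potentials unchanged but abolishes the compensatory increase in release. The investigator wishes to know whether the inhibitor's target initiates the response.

First repeat the experiment near 1.5 mM calcium, under voltage clamp with contraction prevented and magnesium fixed. Compare quantal content (mean evoked divided by mean miniature amplitude) with and without receptor block, in both inhibitor and vehicle. In flies, compensation that is absent in low calcium can return at physiological calcium, even after muscle-restricted knockdowns that spare baseline release. That evidence covers one pathway, so mice need their own test. Next, block receptors at 0.4 mM and record immediately after raising calcium. Full compensation suggests that initiation survived and expression became calcium-sensitive.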